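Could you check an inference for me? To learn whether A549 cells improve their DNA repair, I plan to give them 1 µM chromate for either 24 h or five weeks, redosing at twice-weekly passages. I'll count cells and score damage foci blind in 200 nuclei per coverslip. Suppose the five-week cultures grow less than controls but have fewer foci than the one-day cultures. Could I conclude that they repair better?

Your inference needs the challenge to be at least as strong after weeks as it is when new. Repeated challenges often accomplish less than first ones, so exposure history can masquerade as toughness. In flies, a run of weak electrical pulses can apparently suppress later seizures, making a susceptible strain look resistant.

Your five-week cells could look resistant too, though no common mechanism is implied. Here the quantity that can shrink is the internal dose itself. With less chromium inside, cells might sustain less damage, and you would credit them with repair they never performed. Poor growth wouldn't establish a heavy load.

In passaged A549 cells, intracellular chromium can level off at roughly one third of the 24 h value, even with redosing and slowed growth. The cause is unresolved and the evidence comes from one laboratory, so measure yours. Divide the chromium in each pellet by cell number times mean cell volume, keeping harvest density and time since dosing fixed. Then try one-day doses of 0.1, 0.2, 0.35, 0.5 and 1 µM at that density. Compare foci at the dose that reproduces the chronic burden before pursuing repair as the explanation.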